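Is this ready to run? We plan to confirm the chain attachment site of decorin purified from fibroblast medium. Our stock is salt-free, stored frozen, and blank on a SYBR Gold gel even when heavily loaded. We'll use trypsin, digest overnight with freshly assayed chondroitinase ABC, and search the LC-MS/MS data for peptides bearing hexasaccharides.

Most people would worry about tired enzyme, but yours is freshly assayed. I looked harder at the source, since anything isolated from a biological fluid can bring companions that hinder the next reaction. When medium is enriched by anion exchange, nucleic acids come along and can inhibit chondroitinase until octasaccharides are the main remnant. Such preparations need a nuclease first, or a search for longer remnants.

That requires an appreciable amount of nucleic acid in the tube, however. SYBR Gold stains both DNA and RNA sensitively, and your heavily loaded lane is blank. Material this clean should give mainly hexasaccharides, so run the digest as written and search for 993.2809 Da on serine, with the usual sulfated variants.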